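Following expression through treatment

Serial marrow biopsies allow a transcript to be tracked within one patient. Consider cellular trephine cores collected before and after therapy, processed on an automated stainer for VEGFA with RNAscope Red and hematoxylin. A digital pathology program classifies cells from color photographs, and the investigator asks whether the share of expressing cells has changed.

Both biopsies should also be imaged with TRITC/Cy3 optics before any cell is classed as negative. Tightly packed blue nuclei can mask sparse dots from software as well as from the eye, so a change in crowding could mimic a change in expression. Because the chromogen fluoresces, the original slides suffice. Align the two views, segment cells in brightfield, and count fluorescent dots above a matched negative-probe threshold, confirming RNA quality with a positive probe. Evidence for masking is qualitative and comes from mice, so determine the proportion of positives that brightfield misses at each time point.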